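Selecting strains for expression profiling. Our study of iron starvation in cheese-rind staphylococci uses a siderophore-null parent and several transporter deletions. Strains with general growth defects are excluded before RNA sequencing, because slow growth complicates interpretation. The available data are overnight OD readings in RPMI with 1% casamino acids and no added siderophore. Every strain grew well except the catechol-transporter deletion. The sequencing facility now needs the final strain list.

Most people would first drop the poor grower. However, casamino acids can supply catechol-like iron carriers, so a healthy mutant may simply be missing iron that the others receive.

1. Compare washed parent and mutant with and without casamino acids, each with and without 20 µM FeCl₃, because you cannot assume your lot contains carriers.
2. Keep the mutant if the supplement favors the parent and both iron and complementation close the gap, since that indicates failed uptake.
3. Collect RNA in validated, hydrolysate-free medium, so that strains face comparable starvation.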